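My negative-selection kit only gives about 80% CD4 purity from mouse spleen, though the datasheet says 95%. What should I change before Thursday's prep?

The likeliest cause is too many cells for the reagents, so count carefully and try 1.5 times the antibody cocktail and beads. Keep to the specified cell concentration, vortex the beads, and filter the suspension in buffer containing 2% serum and 1 mM EDTA.

Bead carryover is next. Pour once without shaking and repeat the magnet step, or use a fresh column, accepting slightly lower yield.

Before Thursday, stain a sample for viability, CD45, CD3, CD4, CD8, CD19 and CD11b. Leftover B or CD8 cells point to insufficient depletion. If purity is fine among live CD45-positive singlets, you were counting red cells and debris. Myeloid contamination from inflamed spleens may need extra biotinylated anti-CD11b, if your kit uses biotin.

If it stays low, follow with CD4 positive selection or sorting.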